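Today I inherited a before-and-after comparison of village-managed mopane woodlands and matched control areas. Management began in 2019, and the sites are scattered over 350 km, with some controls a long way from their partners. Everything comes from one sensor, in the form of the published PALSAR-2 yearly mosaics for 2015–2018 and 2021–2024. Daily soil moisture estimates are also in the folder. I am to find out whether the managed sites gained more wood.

Partners may sit under different satellite paths, so path offsets could masquerade as a management effect. A moisture covariate may miss these, probably partly because the provider has already altered path brightness. I'll therefore map annual percentage change for all 16 before–after year pairs and segment each by acquisition interval. Within windows several paths wide, I'll flag segments whose change statistics fall outside the local 10th–90th percentiles, masking areas flagged in most windows. Each year's weight in its period's composite will be its surviving pair count. Before comparing sites, I'll confirm that path edges have faded.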